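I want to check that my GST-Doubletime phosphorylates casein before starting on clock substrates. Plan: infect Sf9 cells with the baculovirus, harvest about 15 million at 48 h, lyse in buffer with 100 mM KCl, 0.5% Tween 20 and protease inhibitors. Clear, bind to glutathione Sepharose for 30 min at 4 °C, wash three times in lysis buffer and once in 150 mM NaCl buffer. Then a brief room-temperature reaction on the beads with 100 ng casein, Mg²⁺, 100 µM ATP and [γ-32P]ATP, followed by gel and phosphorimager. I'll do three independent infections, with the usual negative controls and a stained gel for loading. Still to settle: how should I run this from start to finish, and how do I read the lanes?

Casein is a substrate for many kinases, including the CK1 and CK2 in Sf9 cells, and one affinity step leaves traces of host protein. However, overexpressed DBT should greatly outnumber these after four washes, and kinases sticking to the resin or tag would also appear on GST-only beads. A host kinase would have to bind DBT specifically and outwork it to mislead me. Since DBT is itself a casein kinase 1, that is unlikely, and the planned purification is adequate.

For each infection:

1. Process DBT and GST-only cells in parallel, keeping everything cold through lysis, clearing, binding and washing.
2. Equilibrate the beads in kinase buffer, such as 50 mM Tris pH 7.5, 10 mM MgCl₂ and 1 mM DTT.
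3. Set up DBT plus casein, DBT alone, GST-only beads plus casein, and casein alone, matching bead volumes.
4. Start 25 µL reactions with 100 µM ATP containing about 5 µCi of label, and mix for about 10 minutes.
5. Heat in SDS sample buffer, run a 12% gel, stain, dry and expose. Use a sensitive stain, since 100 ng casein is faint with Coomassie.

Expect labelled casein at roughly 25–35 kDa in the complete reaction, with little or none in the controls. A band near 75 kDa, also present without casein, fits GST-DBT autophosphorylation. Casein labelling well above the GST-only lane in all three preparations means the enzyme is active and ready for clock substrates.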